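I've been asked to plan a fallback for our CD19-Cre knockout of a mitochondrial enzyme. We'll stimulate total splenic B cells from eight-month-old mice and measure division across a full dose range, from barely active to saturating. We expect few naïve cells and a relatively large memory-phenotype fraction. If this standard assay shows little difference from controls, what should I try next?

An overpowering stimulus could hide a defect, but the dose range covers that. What bothers me is that the mouse gets months to select my sample. Where a deletion hurts and occasionally fails, the failures can outgrow everything else. I could be assaying B cells that still have the enzyme, and calling it dispensable.

I can only suspect that for this line. It is known in CD4-Cre knockouts, where naïve loss lets rare undeleted cells stock the CD44-high pool of either T cell lineage, sometimes in young animals. The answer there is to genotype naïve and memory-phenotype cells separately, and I'll do likewise.

I'll sort both fractions at two and eight months, run PCR for floxed and deleted alleles, and repeat the assay on young cells with confirmed deletion. If the memory-phenotype fraction has kept the gene, I'll record that mutants fail to persist or compete, and claim nothing about their forming memory.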